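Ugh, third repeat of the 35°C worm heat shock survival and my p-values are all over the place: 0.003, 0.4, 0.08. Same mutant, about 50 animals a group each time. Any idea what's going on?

Most likely you have a modest effect in a noisy assay. With 50 animals a group, a true 20 percentage point survival difference reaches significance only about half the time, so those p-values aren't contradictory. Plot mutant and wild-type survival for each run. If the direction is consistent, it's mainly a power problem. If wild-type survival swings widely, the assay is varying too.

The usual culprit there is uneven heating. Use plates of equal agar volume in a single layer with genotypes interspersed, and keep the incubator shut, or submerge sealed plates in a water bath. Next is age and history, so pick L4s 24 hours beforehand from stocks unstarved for three generations. Finally, stunned worms can look dead, so score blind after 24 hours of recovery at 20°C.

Analyse all three runs together, using a log-rank test stratified by run for curves, or Cochran-Mantel-Haenszel for a single endpoint. Show each run's effect too, since worms sharing a plate aren't fully independent.

If it's still unclear, pilot 2, 4, 6 and 8 hours to find about 50% wild-type survival, then commit to four runs of 100 per genotype across three or four plates. If the direction flips even then, any effect is probably too small to build on.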